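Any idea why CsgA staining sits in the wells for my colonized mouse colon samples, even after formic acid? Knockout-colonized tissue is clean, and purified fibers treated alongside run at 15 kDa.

It's probably real CsgA, still polymerized. Curli in gut tissue can resist a single acid treatment that dissolves purified fibers.

Disperse the SDS-washed pellet from 50 mg of tissue in 500 µL of 90% formic acid, freeze at −80°C for an hour and lyophilize for 24 hours. Do three rounds with fresh acid. Keep blotting the wells, and look for signal shifting into monomer and dimer.

If it stays stuck, spike purified fibers into knockout colon homogenate and process identically. A stuck spike points to the first two causes, while a 15 kDa band suggests the third.

1. Water, mucus and lipid are limiting disassembly. Treat with DNase, wash with hot SDS plus DTT, rinse and lyophilize before adding acid.
2. CsgA is reaggregating during drying. Dry without heat, resuspend in sample buffer with 8 M urea, spin out debris and load promptly, unboiled.
3. Fibers formed in the gut are tougher or cross-linked. Try further rounds or HFIP, though neither breaks covalent cross-links.

If it still won't migrate, quantify by filter trap against fibers spiked into knockout homogenate.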